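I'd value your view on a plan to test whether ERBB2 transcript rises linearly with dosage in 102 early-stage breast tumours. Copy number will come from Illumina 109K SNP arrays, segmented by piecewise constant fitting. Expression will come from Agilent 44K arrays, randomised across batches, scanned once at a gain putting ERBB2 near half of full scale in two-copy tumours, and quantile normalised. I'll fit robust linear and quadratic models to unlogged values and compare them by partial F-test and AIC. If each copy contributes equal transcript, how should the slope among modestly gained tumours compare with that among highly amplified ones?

At first sight, equal transcript per copy means the same slope in both groups, with the quadratic term adding nothing.

But can the arrays follow that line? Random noise would mostly add scatter, whereas your scanner setting imposes a ceiling. If two copies give half of full scale, roughly four copies fill it, and highly amplified tumours often carry ten or more. They would all read about the same. Quantile normalisation can't recover clipped intensities, and robust fitting won't discount a plateau shared by the whole amplified group. SNP arrays also compress high copy numbers, which would steepen the curve, but that can't restore a slope once expression is pinned at maximum.

I'd add a scan at a gain ten- to twentyfold lower, or measure ERBB2 by RT-qPCR, and avoid quantile normalising these extreme values.

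As planned, the measured slope will be positive among modest gains and nearly flat among high amplifications. The F-test and AIC will probably favour curvature even though the biology is linear.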